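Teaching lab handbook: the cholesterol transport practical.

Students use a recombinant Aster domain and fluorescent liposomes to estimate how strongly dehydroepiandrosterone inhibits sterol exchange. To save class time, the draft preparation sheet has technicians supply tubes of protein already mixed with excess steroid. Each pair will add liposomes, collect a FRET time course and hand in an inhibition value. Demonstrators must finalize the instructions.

1. Supply protein and steroid separately. Premixing causes a dose-dependent wait before brisk exchange, so students' early slopes would overestimate the lasting effect.
2. Have students incubate steroid with liposomes for two minutes and pipette protein last. This nearly abolishes the wait, presumably because steroid has already entered the bilayers.
3. Rehearse both sequences for at least ten minutes, because the evidence covers few proteins and steroids.
4. For curves that fall immediately, use 1 − v(treated)/v(vehicle), subtracting protein-free slopes from initial slopes to remove drift. Tell students that neither sequence stops exchange completely.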